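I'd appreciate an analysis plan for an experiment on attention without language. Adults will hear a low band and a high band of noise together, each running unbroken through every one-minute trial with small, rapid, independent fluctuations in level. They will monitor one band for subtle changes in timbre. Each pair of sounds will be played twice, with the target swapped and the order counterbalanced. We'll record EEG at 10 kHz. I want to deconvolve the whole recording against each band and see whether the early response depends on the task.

Your whole-recording deconvolution is appropriate. The case that needs extra handling is competing speech, where pauses of even half a second evoke cortical responses that depend on attention. Those responses get smeared into a slow shift across zero lag, so the EEG is zeroed during long pauses first. Your bands never fall silent within a trial. There are no pause responses to smear, and a mask would have nothing to remove.

You can use the standard sequence.

1. Keep the repeated presentations. Hearing the same waveforms in both roles prevents acoustic differences from being read as task effects.
2. Band-pass the continuous recording from 30 to 2000 Hz with a causal first-order Butterworth filter.
3. Divide it into trials, and correct the drift between the audio and EEG clocks, since small timing errors blur fast responses.
4. Pass each band separately through an auditory nerve model. Add the firing rates across characteristic frequencies, and resample the total to the EEG rate.
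5. Take the Fourier transforms of the regressor, X, and the unmasked EEG, Y. Give each trial a weight b proportional to the inverse of its EEG variance, with the weights adding to one.
6. For each band and task, obtain the temporal response function as IFFT[Σ b·conj(X)·Y / mean(|X|²)], summing and averaging across trials. Delay it by the latency of your nerve model.
7. Inspect the negative lags as a routine check that the baselines agree. Apply a zero-phase 500 Hz low-pass filter and locate wave V, ordinarily the maximum between 4 and 9 ms. Check that this window suits the low band, whose response will tend to come later.
8. Compare each band when attended with that same band when ignored. If no difference appears, use a Bayes factor to distinguish evidence of no effect from an uninformative result.

Go ahead with the unmasked EEG as you proposed.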